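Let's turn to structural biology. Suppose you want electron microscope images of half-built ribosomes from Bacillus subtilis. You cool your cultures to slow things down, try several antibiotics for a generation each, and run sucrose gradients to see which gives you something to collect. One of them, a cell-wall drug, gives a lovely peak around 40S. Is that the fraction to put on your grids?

Not yet, because you could be imaging wreckage. Half-built large subunits do run there. But give E. coli vancomycin for about a doubling at fifteen degrees, and you can get a 40S particle from a drug that doesn't target ribosomes. Lysis might explain it. The evidence is slight, and you'd have to test Bacillus yourself.

So ask three things. If you label new RNA as you dose, does the particle show up within minutes? Does it carry assembly factors? And when you wash the drug away, does that label reach finished ribosomes? Then book the microscope.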